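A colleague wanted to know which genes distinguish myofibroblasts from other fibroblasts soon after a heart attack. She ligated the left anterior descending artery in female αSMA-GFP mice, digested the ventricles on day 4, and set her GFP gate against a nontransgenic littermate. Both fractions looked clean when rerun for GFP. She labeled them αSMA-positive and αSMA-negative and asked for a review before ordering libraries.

The negative label is not justified, because rerunning GFP only tests the sorter. At day 4, green cells are mostly genuine, but expect only about a fifth of αSMA-containing cells to be green. Most myofibroblasts are therefore probably in her comparator, shrinking the differences she wants. Evidence for this timing is limited, so she should co-stain matched hearts for GFP and αSMA and count the protein-positive dark cells. If they are common, she should sort fixed cells on αSMA antibody, piloting RNA quality first, or validate a later harvest such as day 10.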